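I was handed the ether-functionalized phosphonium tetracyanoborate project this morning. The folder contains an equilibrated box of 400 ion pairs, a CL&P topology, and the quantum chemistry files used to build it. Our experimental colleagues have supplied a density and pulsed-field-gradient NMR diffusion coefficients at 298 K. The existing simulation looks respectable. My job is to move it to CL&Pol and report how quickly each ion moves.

My first impulse is to keep the topology and attach Drudes. But conventional anion charges come from a potential fit such as CHELPG, and a respectable fixed-charge run cannot vouch for them. Once polarized, tetracyanoborate with CHELPG charges can aggregate, leaving both ions about four to seven times too slow. Perhaps the fit barely determines the interior atoms and induced dipoles magnify the error, although that is unproven.

So I will replace the anion charges first. I will load the optimized anion's wavefunction into Multiwfn and request atomic dipole moment corrected Hirshfeld (ADCH) charges. This divides the electron density among atoms, then represents each atomic dipole by nearby correction charges totaling zero. I need the corrected values from the output.

Next I will average the four carbons and the four nitrogens and enforce q_B + 4q_C + 4q_N = −1, with no charge scaling. These numbers go into the topology before the Drudes do, so each core ends up with its ADCH charge minus its Drude's charge.

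The other choice that could ruin the job is Lennard-Jones scaling. I must scale well depths between cation and anion only. If the script also scales like-ion pairs, I should expect an underdense liquid diffusing ten to twenty times too quickly, even with good charges. I will read the generated pair coefficients myself.

Before production, I will overlay the anion–anion radial distribution functions from the old and new models, looking for increased close contacts, and compare both density and diffusion with our measurements. Clustering with sluggish motion calls for a rerun in which only the anion charges change. Low density with rapid motion sends me back to the scaling. A sensible trend against another cation would not reassure me, because faulty charges can preserve it.

This recipe has narrow support, confined to phosphonium tetracyanoborates at 298 K. My liquid fits that description, but it still has to pass these checks.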